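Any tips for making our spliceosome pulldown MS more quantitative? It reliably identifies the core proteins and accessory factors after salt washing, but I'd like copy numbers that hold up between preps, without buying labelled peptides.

I'd use label-free iBAQ values, normalised within each prep to core proteins present at one copy. The median of PRPF8, SNRNP200 and EFTUD2 works well, giving copies per U5-containing particle. Avoid normalising to the bait, which is often in excess, or to Sm proteins, whose number depends on the snRNPs present.

Run at least three, preferably four, independent preps with matched untagged controls. Fix the extract-to-bead ratio, salt concentration and wash times, then digest everything together with Lys-C and trypsin and inject in random order. DIA helps with missing values if you have it. Use the same unique peptides across samples, ideally at least three per protein.

Expect changes in one protein between preps to be much more reliable than absolute copy numbers, which can be out by twofold or more, particularly for small proteins and SR proteins. A handy internal check is PRPF19, which should come out near four copies per CDC5L.

If you need to distinguish one copy from two, express a QconCAT of your chosen peptides in E. coli grown on nitrogen-15 ammonium chloride and measure by PRM. That gives you inexpensive homemade standards for a dozen or so proteins.

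Fractional values can reflect either mixed assembly states or factors lost in the salt wash, so include one gently washed sample, at about 150 mM salt, to see which are being stripped.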